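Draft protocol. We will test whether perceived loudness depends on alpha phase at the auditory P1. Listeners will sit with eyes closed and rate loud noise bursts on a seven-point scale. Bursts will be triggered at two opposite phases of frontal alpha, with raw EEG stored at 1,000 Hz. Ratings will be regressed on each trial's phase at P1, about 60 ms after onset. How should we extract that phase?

Comments. The predictor is to be read just as a large response gets under way. Any estimate that draws on both sides of a moment can inherit what follows it, and when the same event follows in two conditions, they can look more alike than they were.

The customary zero-phase filter and Hilbert transform mix roughly 200 ms of past and future alpha, which takes in the later response to the burst. Ratings would be regressed on distorted phases, and a real dependence could be missed.

With that method, conditions that are opposite at onset can appear only about 40° apart at P1, against about 170° with a causal estimate, probably because evoked activity leaks backward. Correct onset phases don't exclude this collapse, and it doesn't mean that the triggers missed. Please add these steps.

1. Measure each listener's alpha frequency f with eyes closed, and P1 latency using random-phase sounds with eyes open.
2. Cut raw windows ending at onset and at P1.
3. Fourier transform each, zero the negative frequencies and double the positive ones.
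4. Multiply by the complex response of a causal band-pass spanning 0.75f to 1.25f, invert, and take the last sample's angle.
5. Judge targeting at onset, and enter the causal P1 phase in the regression.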